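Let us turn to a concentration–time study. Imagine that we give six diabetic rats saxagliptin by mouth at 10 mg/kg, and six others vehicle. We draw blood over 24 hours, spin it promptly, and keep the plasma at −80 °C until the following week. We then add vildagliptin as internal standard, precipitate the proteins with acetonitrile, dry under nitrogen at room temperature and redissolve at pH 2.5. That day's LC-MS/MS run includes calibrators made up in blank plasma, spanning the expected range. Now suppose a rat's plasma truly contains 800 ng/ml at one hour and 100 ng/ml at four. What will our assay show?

If my results came out wrong despite a perfect calibration curve, where would I look? The calibrators share the extraction and the run, but not the samples' earlier history, so loss between bleeding and thawing would be invisible. Saxagliptin does have a route to loss, since its amine can attack its nitrile to form a cyclic amidine, particularly when warm and at neutral or alkaline pH.

To matter, that would have to remove more than roughly 15% of the drug. The reaction is slow on the scale of a prompt spin and a thaw, and a week at −80 °C should contribute almost nothing. Drying at room temperature is mild, and pH 2.5 keeps the amine protonated in the autosampler. Any small loss in those last steps also affects the calibrators.

Could my internal standard mislead me? Vildagliptin can be hydrolysed, but it meets the plasma only just before precipitation, and it differs in mass from both saxagliptin and its hydroxylated metabolite. I see little room for bias there.

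I therefore expect about 800 ng/ml at one hour and 100 ng/ml at four, within ordinary assay error of roughly 10–15%. The eightfold fall should be preserved, and vehicle samples should show no quantifiable drug.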